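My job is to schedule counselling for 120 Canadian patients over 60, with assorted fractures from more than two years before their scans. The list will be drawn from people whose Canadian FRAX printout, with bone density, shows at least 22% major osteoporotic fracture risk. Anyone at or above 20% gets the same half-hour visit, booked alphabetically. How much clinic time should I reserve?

These scores treat many kinds of past as one category, and a shared estimate sells short the members at greatest risk. That very likely affects this list. After a clinical vertebral fracture or at least two fractures, the major osteoporotic figure should be multiplied by 1.3. After at least two, the hip figure should be multiplied by 1.7, while a lone hip fracture changes neither.

To upset my schedule, though, a correction would have to move somebody across 20%. Everyone starts above that line, and none of the factors lowers a score. A 22% that becomes 28.6% earns the same visit, and the booking order ignores risk.

So sorting the fracture histories cannot change this answer. I'll use the printouts as they stand and reserve 120 half-hour visits, or 60 hours.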